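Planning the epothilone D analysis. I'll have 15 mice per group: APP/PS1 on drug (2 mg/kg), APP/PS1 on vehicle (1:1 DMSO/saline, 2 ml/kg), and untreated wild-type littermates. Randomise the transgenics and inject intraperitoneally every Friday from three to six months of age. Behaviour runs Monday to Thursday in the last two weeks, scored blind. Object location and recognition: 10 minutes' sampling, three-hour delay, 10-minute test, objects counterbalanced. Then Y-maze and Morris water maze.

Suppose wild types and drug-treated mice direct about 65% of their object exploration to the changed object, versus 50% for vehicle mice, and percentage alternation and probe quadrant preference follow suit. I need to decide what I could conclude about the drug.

Let's put the two transgenic groups side by side. They share genotype, handling, injections and DMSO, and allocation is random, so a difference between them belongs to the drug. We then need to ask whether it reflects memory.

Could one group simply move or explore less? We give about 1 ml/kg of DMSO weekly and test three to six days after dosing, when acute sedation or discomfort should have passed. Epothilone D persists in the brain, so we cannot assume that it washes out. However, our readouts are proportions: a mouse that explores half as much can still give 65% of that time to the changed object. To fall to chance through inactivity, vehicle mice would have to barely sample the objects, which would be obvious in their exploration times. The same disturbance would also have to alter percentage alternation and where they search in a pool, under quite different motivation. That is unlikely, and we can check it using sampling time, arm entries and swim speed from the same recordings.

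Now we add the wild types, which differ from vehicle mice in both genotype and about thirteen injections. Injection effects do not cancel here, so some of the apparent transgenic deficit could come from handling or solvent. Weekly injections seem unlikely to abolish preference across these tasks by themselves, and they cannot explain the gap between two equally injected groups. This limits how precisely we can claim a return to normal.

With those results and broadly comparable activity, we could conclude that epothilone D given from three to six months improves spatial and recognition memory performance in APP/PS1 mice relative to vehicle, to around the level of untreated littermates. Given the early start, this is consistent with preventing or attenuating impairment. It would not establish reversal of an existing deficit, a disease-specific action or a microtubule mechanism.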